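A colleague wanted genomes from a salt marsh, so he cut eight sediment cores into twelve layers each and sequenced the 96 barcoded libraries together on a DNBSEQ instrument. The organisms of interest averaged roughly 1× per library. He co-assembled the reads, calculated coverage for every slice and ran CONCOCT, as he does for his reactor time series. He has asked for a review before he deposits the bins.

Redo the binning from raw per-slice read counts with a multinomial mixture, such as MetaGen. Fine spatial slicing thins a fixed read supply just as frequent sampling does, whatever the sequencer. At 1×, CONCOCT's log profiles are heavily shaped by chance and pseudocounts, whereas a count model draws information from each extra slice.

Use contigs above 1 kb, with x_ij denoting contig i's reads in slice j. Start from a cosine-distance hierarchical clustering of the top quarter by read count. Alternate between memberships, q_ik ∝ π_k ∏_j a_kj^x_ij, calculated in log space, and updates to the weights, π_k ∝ Σ_i q_ik, and slice proportions, a_kj ∝ Σ_i q_ik x_ij, normalizing throughout. At convergence, give each contig its highest-membership cluster. Select the cluster number K that minimizes −2 log L + 97K log N, where L is the likelihood and N counts contigs.

Organisms with matching spatial distributions will remain hard to separate. Because support for switching is uneven across laboratories, compare both sets of bins for single-copy gene completeness and contamination before depositing either.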